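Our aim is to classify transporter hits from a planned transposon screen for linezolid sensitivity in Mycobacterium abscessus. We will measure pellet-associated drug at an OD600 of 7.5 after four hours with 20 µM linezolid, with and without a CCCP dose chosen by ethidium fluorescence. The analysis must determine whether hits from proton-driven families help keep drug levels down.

Classification will rest on drug measurements after knockdown and complementation. CCCP can increase ethidium yet leave linezolid unchanged despite a transporter limiting it, so a negative will be entered only as "no detectable CCCP effect".

We will calculate A = pellet signal / (initial medium signal × optical density), with both signals normalized to an internal standard. A depleted-to-undepleted ratio above one in live cells alone will suggest efflux, whereas a rise in fixed cells too will suggest leakiness. Hits whose live-only rise reverses upon complementation will be classified as limiting accumulation, with direct pumping unproven.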